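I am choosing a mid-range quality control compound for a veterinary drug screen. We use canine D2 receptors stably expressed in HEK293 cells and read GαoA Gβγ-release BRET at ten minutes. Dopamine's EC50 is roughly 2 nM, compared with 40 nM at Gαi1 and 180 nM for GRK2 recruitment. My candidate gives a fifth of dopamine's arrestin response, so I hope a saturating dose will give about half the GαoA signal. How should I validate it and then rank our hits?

Dopamine's ninetyfold potency gap between GαoA and GRK2 indicates substantial amplification. With so many spare receptors, expect your candidate to reach 95-100%, making a saturating dose useless as a mid-range control.

Results vary across laboratories and may not transfer to canine D2, so first titrate the candidate, dopamine and aripiprazole to about 10 µM, fitting free maxima. If aripiprazole matches dopamine, GαoA plateaus cannot rank hits. Use dopamine near its EC50 for your mid-range signal, and rank efficacy through Gαi1 or arrestin, with matched read times and constant GRK2.

If pathway preference matters, fit each pathway globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant, while the system maximum Em and slope n are shared. Subtract dopamine's log(τ/KA) from each hit's value. Call a hit biased only if that difference changes significantly between pathways, and check against a second G protein. Without a detectable response, bias stays unquantified.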